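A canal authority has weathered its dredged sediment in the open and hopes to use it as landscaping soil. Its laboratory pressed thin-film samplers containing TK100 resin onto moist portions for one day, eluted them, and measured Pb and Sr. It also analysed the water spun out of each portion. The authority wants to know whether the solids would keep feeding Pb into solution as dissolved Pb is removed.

Lead crosses a diffusion layer of thickness Δg and area A, with diffusion coefficient D, and is trapped behind it. After time t, Fick's law gives M = DAt·cDGT/Δg, where cDGT is the average concentration at the sampler face.

Elution recovers a fraction fe at concentration ce, so M = ce(Vlayer + Veluate)/fe. Hence cDGT = MΔg/(DAt), and we define R = cDGT/csolution.

A pure sink can only lower the concentration at its face, while the solids partly restore it. R therefore cannot exceed 1, and about 0.2 means limited resupply.

TK100, however, returns protons for the cations it takes. Acid can detach sorbed Pb, so M becomes native supply plus an induced contribution. One measurement cannot separate these terms, even when R stays below 1. In soils, expect roughly threefold to tenfold inflation, greatest where buffering is weak. No fixed divisor will work.

It follows that the laboratory should deploy both Chelex and TK100 under identical conditions, judge Pb resupply from Chelex, and keep TK100 for Sr. Unpaired TK100 Pb values are upper bounds. The acid explanation is likely but unconfirmed, so check face pH against bulk pH and measure the sediment's acid buffering.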